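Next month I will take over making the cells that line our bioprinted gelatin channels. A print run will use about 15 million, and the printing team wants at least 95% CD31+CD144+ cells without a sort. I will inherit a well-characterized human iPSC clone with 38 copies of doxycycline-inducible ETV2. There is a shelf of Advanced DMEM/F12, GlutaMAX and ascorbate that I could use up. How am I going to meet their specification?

Those bottles would make LaSR, and I could end up with only about a third of my cells double-positive. I need to order ordinary DMEM/F12, which takes a dense, high-copy culture past 95% in three days. Even staying in mTeSR would probably miss the target.

Three wells of a six-well plate should do. Each gets Matrigel and 2 million single cells in mTeSR with 10 µM Y-27632. The following day, with the surface almost covered, I rinse and change to unsupplemented DMEM/F12 plus 1 µg/mL doxycycline, fresh every day.

The wells will thin out, and I will be tempted to help them with insulin. That would cost me purity, so I will make up the numbers later.

At 72 hours I lift the cells with Accutase and spread them at 30,000/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. With a feed the next day, two days should give me around four times my original 6 million. I will book the channels for six days after seeding.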